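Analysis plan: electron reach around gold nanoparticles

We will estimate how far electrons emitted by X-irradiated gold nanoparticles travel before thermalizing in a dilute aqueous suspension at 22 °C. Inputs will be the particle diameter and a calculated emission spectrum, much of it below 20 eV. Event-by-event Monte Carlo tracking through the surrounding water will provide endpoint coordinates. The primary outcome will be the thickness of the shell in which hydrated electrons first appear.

The primary model will pair liquid-derived elastic mean free paths with their own angular distributions, using ice data only for inelastic events. Amorphous-ice elastic values carry slow electrons beyond the distances inferred from radiolysis, which would thicken our shell. We will not apply a constant multiplier, because one chosen to match radiolysis fits poorly at low and high energies.

This behaviour is known for room-temperature water, and laboratories do not all obtain the same result. We will therefore first simulate water alone, exchanging only the elastic inputs, each with and without assumed transient anion capture. The references will be:

- Photoinjection distances below 2.5 eV.
- The radiolysis root-mean-square radius of 6.9–8.3 nm, for electron–partner separations at 8.0–14.1 eV, locally ejected electrons included. We anticipate only partial agreement.
- Continuous-slowing-down ranges, treated as approximate, above several hundred eV.

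These tests do not cover the gold interface, so we will also report shell thickness under both inputs. If both fail the references, we will review energy loss, capture and our distance definition. If ice meets all three, it will be acceptable. If ice overshoots and liquid fits better, the liquid model will supply our primary outcome.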